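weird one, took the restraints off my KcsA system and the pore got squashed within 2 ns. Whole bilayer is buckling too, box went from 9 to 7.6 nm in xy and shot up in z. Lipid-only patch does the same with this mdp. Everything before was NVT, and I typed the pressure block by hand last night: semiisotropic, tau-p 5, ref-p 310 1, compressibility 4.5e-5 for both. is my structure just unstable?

Your structure is probably fine. The problem is ref-p 310 1, which asks for 310 bar in the membrane plane and 1 bar along z. It looks like the temperature slipped into the pressure line. That squeezes xy and stretches z, which is why the lipid-only patch buckles too.

Set ref-p to 1.0 1.0. Semiisotropic coupling, tau-p 5 and both compressibilities can stay. Use C-rescale for equilibration, since Parrinello-Rahman can oscillate straight after NVT, and check that ref-t is 310 for every group.

Discard the squashed run and restart from the end of restrained NVT. Run 5 to 10 ns of NPT with protein restraints on and refcoord-scaling set to com, then step them down, say 1000, 500, 200 and 50 kJ/mol/nm², for a few ns each.

Try the corrected mdp on the original lipid patch first. It should stay flat and settle near 0.65 nm² per lipid if it's POPC.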